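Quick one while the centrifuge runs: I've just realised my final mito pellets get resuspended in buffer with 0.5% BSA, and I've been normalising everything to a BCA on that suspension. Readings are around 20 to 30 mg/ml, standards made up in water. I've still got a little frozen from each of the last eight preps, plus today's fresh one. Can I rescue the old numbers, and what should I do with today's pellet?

Yes, the old numbers are rescuable. BSA at 0.5% adds up to 5 mg/ml, so your true concentrations are roughly 15 to 25 mg/ml, and rates per mg will rise by about 20 to 33%.

1. Wash today's pellet in BSA-free buffer, repeat the spin and resuspend without BSA. Take your BCA aliquot, then add BSA back to the rest, allowing for the added volume. Assay that too, as a check on the correction.
2. On the same plate, run your BSA buffer and BSA-free buffer at your usual sample dilution. The BSA buffer's reading against water standards is your correction, including any buffer interference.
3. Subtract that from each old concentration, then multiply each rate by the old concentration divided by the corrected one. Do this per prep, because dilute preps are affected most. If the pellet made up much of the final volume, subtract only the buffer's share, such as 4 mg/ml for 80% buffer.
4. Re-assay the eight frozen samples, well mixed, to confirm the original readings. Don't wash them, because thawed mitochondria leak matrix protein that you'd discard with the BSA.

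From now on, make the standards in matching buffer. Recheck any comparisons between preps, especially if one group gave lower concentrations. Respiratory control ratios and percentage inhibition within a prep are unaffected.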